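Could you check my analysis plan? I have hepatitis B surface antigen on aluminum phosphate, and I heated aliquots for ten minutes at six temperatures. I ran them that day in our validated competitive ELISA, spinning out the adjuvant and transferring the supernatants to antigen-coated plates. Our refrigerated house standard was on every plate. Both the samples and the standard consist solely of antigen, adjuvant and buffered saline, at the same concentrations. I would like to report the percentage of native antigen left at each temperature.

These readings arise because native antigen captures antibody in the tube, and whatever antibody remains then binds the coated plate. More antigen therefore gives a lower optical density (OD).

Anything soluble makes the same trip. When a sample contains thimerosal, the preservative can depress the maximum signal and alter the slope, so that formulation needs its own unstressed reference. Your samples contain only antigen, adjuvant and saline, exactly as your standard does. The house standard is already the right comparator, and you can proceed as usual.

Fit it to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration and EC50 is the curve's midpoint. Hold the top, bottom and slope at those values for the heated samples on that plate, and estimate each EC50. Report 100 × standard EC50/sample EC50 as percent remaining. A sample whose EC50 has doubled has kept half its native antigen.

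Look over the fits as you normally would, and flag anything below your validated quantification limit. You need no additional references.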